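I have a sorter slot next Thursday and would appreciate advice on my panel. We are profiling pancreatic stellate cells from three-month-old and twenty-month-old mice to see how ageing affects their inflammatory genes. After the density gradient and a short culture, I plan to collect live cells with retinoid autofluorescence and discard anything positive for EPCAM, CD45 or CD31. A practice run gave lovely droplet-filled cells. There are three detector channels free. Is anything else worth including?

Give one channel to SCA1 and collect only positive cells. Your present gates are likely to admit mesothelium from the pancreatic surface, which appears to share the retinoid signal and escapes your exclusion markers. An apparent ageing signature could then reflect different mixtures. Use another channel to exclude F4/80, and keep CD31 and CD45 to remove other SCA1-bearing cells. Do not substitute LY6C or DPP4, as each captures only some fibroblasts.

Before Thursday, stain spare cells of matching culture age for SCA1 and mesothelial GPM6A, and express each count as a share of nucleated cells. Around a third could be mesothelial, but support for that number is slim and old mice may differ, so examine both ages.

Save cells before and after sorting for staining and qPCR. Successful purification should strip out most Msln and Upk1b while keeping Dpt and Ly6a. Sensible, unvalidated goals are SCA1 on at least 90% of cells and GPM6A on under 5%. Finally, culture sorted and unsorted cells side by side and measure Acta2 to detect sorting-induced activation.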